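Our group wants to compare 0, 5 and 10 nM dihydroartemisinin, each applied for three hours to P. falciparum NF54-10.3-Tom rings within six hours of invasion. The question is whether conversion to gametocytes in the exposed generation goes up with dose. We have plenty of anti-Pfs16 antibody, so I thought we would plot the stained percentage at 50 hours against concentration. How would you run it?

Plot conversion calculated from day-4 Giemsa smears. Pulses like yours push up the Pfs16-stained share of the exposed generation while leaving gametocyte and reporter counts nearly unchanged, so the antibody alone could suggest an induction you cannot confirm.

Treat and wash on day 0. Take each well's total parasitaemia on day 1, before schizont rupture, and include 50 mM N-acetylglucosamine thereafter. Divide day-4 gametocytes per red cell by that parasitaemia and multiply by 100. Give gametocytaemia too, as parasite loss can lift the ratio. Judge the dose effect from these counts, and describe any antibody-only increase as marker positivity.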